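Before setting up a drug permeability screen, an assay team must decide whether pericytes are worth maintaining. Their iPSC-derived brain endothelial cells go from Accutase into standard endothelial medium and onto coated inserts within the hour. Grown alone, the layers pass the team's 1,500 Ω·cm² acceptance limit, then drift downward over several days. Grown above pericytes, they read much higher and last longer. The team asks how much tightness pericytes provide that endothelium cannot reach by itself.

Let B be the resistance of well-plated endothelium and f the fraction retained after stressful plating. The monoculture reads fB. If pericytes restore the loss and also tighten the layer by a factor g, the co-culture reads gB. The observed ratio is therefore g/f.

The team wants g. Without ROCK inhibitor, f can be about one half even for cells that were never frozen, giving a ratio of two when g is one. Passing the acceptance limit shows only that fB exceeds 1,500.

To isolate g, bring f toward one by **including 10 µM Y-27632 during the first 24 hours on the insert**. Plate sister inserts without it. Exchange upper and lower medium for drug-free endothelial medium, then suspend half of each group above pericytes. Take daily readings over a week, in duplicate for at least three differentiations, using TEER = (sample − blank) × area.

Dividing the untreated monoculture peak by the treated one estimates f, which is worth measuring because few lines have been examined. Dividing the treated co-culture peak by the treated monoculture peak estimates g. If g is near one, a day of inhibitor supplies the tightness they need.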